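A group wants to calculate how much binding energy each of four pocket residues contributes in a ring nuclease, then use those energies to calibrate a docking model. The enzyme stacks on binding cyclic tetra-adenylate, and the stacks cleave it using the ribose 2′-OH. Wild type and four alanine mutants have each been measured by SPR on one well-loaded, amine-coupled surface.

**1. Can the existing KDs be converted into energies?**

They cannot safely be used yet. Close neighbours on a chip can form active enzyme, and release of its products is fitted as unbinding. With fast product release, KD is inflated by roughly 1 + f × kcat/koff, where f is the fraction of bound ligand in active oligomers. For tight binders this can reach tens of times, with no evident compensation from sandwiching the ligand. A mutation that merely slows catalysis could therefore appear to improve binding.

**2. How should the group obtain intrinsic affinities?**

First, obtain the fully 2′-fluoro ligand and verify by HPLC that the enzyme leaves it intact.

Next, make about six wild-type surfaces using twofold dilutions from 1 µM to 30 nM. Confirm that Rmax = immobilised RU × ligand mass/protein mass is measurable.

Run both ligands over every surface. For nanomolar binding, begin with single-cycle kinetics in threefold steps from 0.1 to 200 nM, with 120 s injections and 600 s dissociation.

Plot the 1:1 KD against immobilised RU. Turnover is indicated if only the native KD drops as loading drops. Take its low-density plateau and check that the analogue agrees. Without a plateau, report an upper bound and use the analogue as a surrogate, noting that fluorination may alter binding. If the analogue also shifts with loading, investigate avidity or mass transport.

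Finally, cross-check with protein tethered through one biotin on the stacking face opposite the pocket, which should hinder assembly.

**3. Which numbers belong in the docking calibration?**

Measure all five proteins with the analogue and calculate ΔΔG = RT ln(KD,mutant/KD,wild type). At 25°C, a tenfold error in that ratio shifts the answer by about 1.4 kcal/mol. No blanket correction can rescue the old values, because each mutant may cleave differently and the evidence for the bias is limited to one enzyme.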